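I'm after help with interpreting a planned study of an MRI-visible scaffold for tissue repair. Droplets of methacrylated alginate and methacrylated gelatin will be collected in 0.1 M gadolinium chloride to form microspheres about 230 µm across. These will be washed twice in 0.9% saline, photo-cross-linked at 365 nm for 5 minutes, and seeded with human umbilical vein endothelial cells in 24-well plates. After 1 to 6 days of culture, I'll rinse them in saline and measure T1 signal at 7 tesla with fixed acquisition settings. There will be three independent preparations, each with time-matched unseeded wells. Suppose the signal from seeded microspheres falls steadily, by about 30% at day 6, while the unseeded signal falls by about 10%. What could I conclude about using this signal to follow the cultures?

The extra decline of about 20 percentage points, if consistent across preparations, suggests that the signal responds to the cells, plausibly through scaffold remodelling or altered water access.

Could released gadolinium be poisoning them instead? That would require appreciable free ion, but washing removes much of the excess, alginate binds the remainder strongly, and phosphate and serum proteins in the medium capture most of what escapes. Wholesale killing is therefore unlikely and would poorly explain a gap that widens steadily for six days.

The signal is a reasonable indirect marker of cell-associated change in the scaffold, relative to time-matched unseeded wells. To express it as growth, calibrate it against viable cell counts.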